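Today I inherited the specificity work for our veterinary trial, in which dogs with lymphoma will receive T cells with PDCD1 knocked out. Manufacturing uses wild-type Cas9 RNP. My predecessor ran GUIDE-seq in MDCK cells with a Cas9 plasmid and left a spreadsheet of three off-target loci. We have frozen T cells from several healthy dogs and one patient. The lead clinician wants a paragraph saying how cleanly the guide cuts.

It is tempting to treat MDCK as the harshest test and order three primer pairs. But GUIDE-seq can overlook uncommon breaks, and the most vulnerable loci in a kidney line expressing plasmid need not be the most vulnerable in T cells given RNP. I could get three true negatives and still miss real editing. Here is what the job needs.

1. I'll run a homology search across the dog genome, starting with a limit of three mismatches in the 19 bases closest to the PAM.

2. I'll pool those predictions with the spreadsheet loci, which will probably make dozens. Nothing gets dropped for looking clean in MDCK.

3. I'll deep-sequence every one in canine T cells, using the manufacturing nuclease, dose and electroporation settings. This matters most, so the budget goes here first.

4. Mock-treated cells from the same dog will set the background separately for each locus. I need enough depth and input DNA to see indels at around a tenth of a percent. Borderline signals must recur in other dogs, ideally including the patient.

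5. If a locus is edited, I'll try high-fidelity Cas9 and measure it again, making sure PDCD1 indels and viability are maintained. We use no repair template, so there is no integration to check. I won't count on a shortened guide, which may help at one locus and not another.

6. The clinician's paragraph will say where the candidates came from, how many were examined with each nuclease, and the lowest frequency we could detect.

Support for this precaution is narrow, and it doesn't establish that prediction beats GUIDE-seq. Marking which list supplied each confirmed locus will show whether it mattered for us. I'll also explain that even the pooled list may be incomplete, and that large deletions and rearrangements need a separate assay.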